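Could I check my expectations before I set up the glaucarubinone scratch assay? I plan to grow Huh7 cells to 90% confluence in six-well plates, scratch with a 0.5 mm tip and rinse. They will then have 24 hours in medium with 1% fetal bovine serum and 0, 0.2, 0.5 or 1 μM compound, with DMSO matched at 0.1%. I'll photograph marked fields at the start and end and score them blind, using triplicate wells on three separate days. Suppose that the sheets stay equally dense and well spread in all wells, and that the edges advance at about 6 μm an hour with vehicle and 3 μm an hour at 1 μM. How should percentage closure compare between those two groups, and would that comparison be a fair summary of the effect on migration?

I start with what a scratch assay relies on: an adherent, continuous sheet that leaves a clean gap and advances as a recognisable front. It grew out of work on fibroblast and epithelial monolayers, and Huh7 cells share the necessary properties. At 90% confluence there will be some holes, so I would mark fields with continuous edges.

My first concern is that glaucarubinone in low serum could kill cells and slow closure that way. To halve the advance, though, I would expect toxicity to cause visible rounding, detachment or thinning. Your sheets remain equally dense and well spread, so death is an unlikely explanation. Could reduced division account for it? One day in 1% serum limits proliferation, and matched density argues against extra crowding pushing the vehicle edges forward. I would expect only a minor contribution.

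Then I check whether the gap could close early and compress the difference. Two edges moving for 24 hours cover 288 μm with vehicle and 144 μm at 1 μM. Both fall well short of a roughly 500 μm scratch.

I therefore expect about 58% closure with vehicle and 29% at 1 μM, a 50% relative reduction. Use each field's measured starting width, since the tip will not cut exactly 500 μm, and report edge speed alongside closure. Under the conditions you describe, this is a fair summary of reduced collective migration, although it does not identify the compound's molecular target.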